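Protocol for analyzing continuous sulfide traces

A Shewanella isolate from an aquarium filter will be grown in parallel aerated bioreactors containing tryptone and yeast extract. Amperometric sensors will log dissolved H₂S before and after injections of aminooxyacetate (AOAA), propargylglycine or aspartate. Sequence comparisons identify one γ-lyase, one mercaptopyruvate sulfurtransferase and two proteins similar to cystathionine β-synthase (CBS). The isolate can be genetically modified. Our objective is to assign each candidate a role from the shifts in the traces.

Rationale. A sensor sees only the sulfide left after cellular consumption. Scoring inhibitors solely by how far they lower the trace assumes that every target is a producer. Yet bacterial proteins resembling CBS are frequently CysK or CysM, which join sulfide to O-acetylserine. Their pyridoxal phosphate cofactor is vulnerable to AOAA. If the γ-lyase continues working, AOAA should drive the trace upward, and neither rich medium nor a low dose rules this out.

1. Before collecting data, label each candidate as a source or sink from its annotated reaction. List each inhibitor's possible targets on both sides. If the CBS matches are cysteine synthases, record an increase as the AOAA prediction.

2. Calibrate the sensors with ample range above baseline. Hold pH, temperature, stirring and gas flow constant, since they affect dissolved H₂S.

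3. Give separate replicate vessels vehicle, 50 μM AOAA, 7.5 mM propargylglycine or 3 mM aspartate. Expect a large fall with propargylglycine if the γ-lyase dominates production.

4. Normalize to cell density and compare with vehicle using two-sided tests. Retain upward shifts as data, and verify them by methylene blue.

5. Titrate active compounds. High AOAA doses may also inhibit the γ-lyase and reverse the direction.

6. Repeat with deletions of each candidate and their complemented strains. Call CysK a sink if both AOAA and cysK deletion raise H₂S and complementation reverses the mutant's rise. AOAA should add little in that mutant if CysK is its target.

7. Reassess minor producers with 10 mM cysteine in a strain lacking the main source.

Limits. Support for the rise comes from S. oneidensis alone, and inhibition of CysK is an inference, so we will measure the effect's size here and test its cause in step 6. A true sulfide-producing CBS could give a decrease. Anaerobic sulfite or thiosulfate respiration uses other enzymes and would need its own experiments.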